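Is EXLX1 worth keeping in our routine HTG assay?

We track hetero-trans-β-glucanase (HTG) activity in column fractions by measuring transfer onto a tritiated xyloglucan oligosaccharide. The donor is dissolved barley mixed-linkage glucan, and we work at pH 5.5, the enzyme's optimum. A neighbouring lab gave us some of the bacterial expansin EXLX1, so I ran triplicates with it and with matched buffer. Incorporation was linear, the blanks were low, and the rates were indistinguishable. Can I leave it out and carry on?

Best answer: Yes, leave it out. A negative result at the optimum can mislead when the donor is insoluble cellulose. On that material, EXLX1 may do almost nothing for HTG at pH 5.5 yet help at 4.5 or 6–6.8, so you would compare rates across that range before deciding.

Your donor, however, is dissolved mixed-linkage glucan. Expansin is thought to help by making cellulose more accessible, and your tubes contain no cellulose. Equal rates are just what you should expect. Keep assaying your fractions at pH 5.5 with your usual blanks.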